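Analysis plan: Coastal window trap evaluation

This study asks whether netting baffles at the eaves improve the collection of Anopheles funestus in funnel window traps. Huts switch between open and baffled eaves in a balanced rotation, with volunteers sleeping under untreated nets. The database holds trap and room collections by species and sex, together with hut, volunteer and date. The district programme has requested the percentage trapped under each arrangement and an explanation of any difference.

The primary outcome will be females trapped per hut-night (T). The percentage, 100T/(T+R), will be secondary, because a falling room count (R) can lift it by some 20 points even when T stagnates or declines.

We will model T, R and T+R separately by negative binomial regression, with terms for eave arrangement, hut, volunteer and date, and report baffled-to-open ratios with 95% intervals. Culicines will be analysed separately. The pooled percentage's odds ratio will be presented as the crude trap ratio divided by the crude room ratio.

No mechanism will be proposed until these estimates are available. A higher T with a maintained or larger total will make diversion plausible. A lower R without a higher T will be reported as fewer mosquitoes in the room, with improved capture unproven. A reduced total will be described as possibly reflecting restricted entry, which we do not observe directly.

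Because earlier findings are sparse and inconsistent across groups, we will test both directions at this site and check whether the interval for T still admits a useful gain.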